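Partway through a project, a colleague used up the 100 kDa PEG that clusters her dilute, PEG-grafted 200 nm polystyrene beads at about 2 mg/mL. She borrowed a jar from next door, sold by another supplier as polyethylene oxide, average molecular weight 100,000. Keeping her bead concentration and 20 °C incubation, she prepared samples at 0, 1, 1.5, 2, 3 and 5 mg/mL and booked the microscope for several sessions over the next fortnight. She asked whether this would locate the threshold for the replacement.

Compare the chain lengths before changing the dose. Replacing 100 kDa PEG with 2–8 kDa chains can raise the requirement for these beads roughly 40–50-fold, well beyond simple scaling. Her borrowed material, however, is also 100 kDa, and polyethylene oxide is the same polymer as PEG. No such increase applies, and her series sensibly brackets the known value while allowing for modest supplier differences. She should go ahead as planned. Microscopy over two weeks suits long chains, whose clusters can develop slowly without settling.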